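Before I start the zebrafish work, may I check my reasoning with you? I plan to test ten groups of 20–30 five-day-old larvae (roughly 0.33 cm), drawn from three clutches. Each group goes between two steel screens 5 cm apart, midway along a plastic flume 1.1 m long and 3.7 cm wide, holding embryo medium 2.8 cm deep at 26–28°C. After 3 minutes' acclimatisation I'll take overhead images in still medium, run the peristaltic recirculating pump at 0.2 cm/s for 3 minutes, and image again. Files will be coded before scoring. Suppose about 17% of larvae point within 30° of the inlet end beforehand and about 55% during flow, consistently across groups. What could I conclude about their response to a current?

The still-medium figure provides a useful check. A window of 30° either side of the inlet covers one sixth of a circle, so random headings should give about 17%. The question is whether anything besides a directed current could raise this to 55%.

Without flow straighteners, the pump, screens or walls might generate eddies. However, the channel's hydraulic diameter is about 4.5 cm, giving a Reynolds number of roughly 100 at 0.2 cm/s, far below the transition to turbulence. The inlet jet has about half a metre in which to spread, and fine screen wires have Reynolds numbers of order one, so they smooth the flow without shedding vortices. Peristaltic pulses vary the speed but should leave the net direction intact. Eddies would need to rival the main current to confuse the reading, and would tend to scatter headings.

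The screens could also act as obstacles. An inactive larva would drift across the compartment in about 25 seconds and might rest against the downstream mesh. However, passive trapping would tend to leave it broadside, and this current is under one body length per second, easily resisted at five days. Trapping is therefore an unlikely source of a threefold excess facing upstream.

Finally, the steel, plastic or tubing might release a chemical cue. Leaching into embryo medium over minutes should be slight, and medium travels only about 36 cm during the run, so fluid freshly leaving the pump would barely reach the larvae, if at all.

The result would support positive rheotaxis: these larvae orient into a 0.2 cm/s current, with upstream alignment rising about 38 percentage points from chance. It would not identify the sense responsible, since lateral line input, touch and visual motion during drift could all contribute.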